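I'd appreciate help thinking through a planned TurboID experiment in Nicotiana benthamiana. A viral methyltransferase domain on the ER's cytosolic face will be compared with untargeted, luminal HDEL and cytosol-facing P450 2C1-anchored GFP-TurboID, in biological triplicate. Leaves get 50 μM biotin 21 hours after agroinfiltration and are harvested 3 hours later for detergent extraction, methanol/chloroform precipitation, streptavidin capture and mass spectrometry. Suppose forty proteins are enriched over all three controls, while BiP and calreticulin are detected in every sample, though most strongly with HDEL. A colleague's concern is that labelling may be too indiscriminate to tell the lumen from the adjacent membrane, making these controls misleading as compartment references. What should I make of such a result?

The natural reading is that you have forty candidate neighbours of the methyltransferase domain, and that the HDEL control is reporting the lumen as intended.

Your colleague's concern would matter if labelling crossed the membrane freely or continued after the compartments were mixed. Neither is likely here. TurboID releases biotinyl-AMP, a charged, reactive intermediate that labels within roughly 10 nm and does not readily cross a bilayer. Three hours allows more encounters on the enzyme's own side without removing that barrier. Extraction greatly dilutes the ATP and biotin it needs, and methanol/chloroform precipitation inactivates it. Proteins spanning the membrane can, of course, be labelled from either side.

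Finding BiP and calreticulin everywhere is unsurprising. They are very abundant, and mass spectrometry readily detects the small amounts that stick to beads. Their relative intensities are what count: if labelling could not distinguish the two faces, they should be recovered similarly with HDEL and the P450 anchor. Instead, they are strongest with the luminal enzyme. Background shared across samples would also tend to pull ratios towards one, so it would not generate forty proteins enriched over all three controls.

The straightforward reading holds. Keep all three compartment references, with the P450 fusion as your closest comparison because it shares the bait's membrane face. Report the forty as proteins preferentially near the methyltransferase domain, and take the strongest forward for colocalisation and interaction tests.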